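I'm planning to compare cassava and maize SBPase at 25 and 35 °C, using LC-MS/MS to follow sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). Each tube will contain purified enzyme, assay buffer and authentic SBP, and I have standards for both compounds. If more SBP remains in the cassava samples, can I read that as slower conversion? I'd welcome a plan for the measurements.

In extracts of cassava and maize leaves, much of the measured SBP can stay unlabelled after ¹³CO₂ feeding, so the total can overstate the pool active in photosynthesis. That unexplained behaviour concerns the signal from leaves. Your tubes hold purified enzyme, and their SBP is the authentic substrate you supply. Ordinary calibration is enough.

Prepare SBP and S7P standard curves in quenched assay buffer, covering the concentrations you expect. Activate both enzymes in the same way, and match pH, magnesium and starting substrate. At each temperature, run replicate reactions alongside a control without enzyme.

Quench aliquots at several early times and convert the peak areas to concentrations. Fit the linear part of S7P formation, subtract the control slope, and divide by the enzyme concentration. Check that the SBP lost roughly matches the S7P gained. These initial rates are more informative than a single late sample, when substrate may be running out.

Use the calibrated amounts as they stand. With equal enzyme, starting substrate and time, read more remaining SBP as slower conversion.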